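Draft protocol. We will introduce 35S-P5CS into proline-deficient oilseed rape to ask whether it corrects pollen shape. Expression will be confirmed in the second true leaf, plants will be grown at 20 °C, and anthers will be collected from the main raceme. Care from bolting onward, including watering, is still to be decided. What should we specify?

Comments. The construct is checked in a juvenile and trusted in an adult. Any loss of activity between the two would pass for biological failure. Arabidopsis can lose 35S-driven P5CS expression around flowering, and if rape does too, you would report no correction from plants making no extra proline. Mild salt can restore floral proline in Arabidopsis without evidently aggravating pollen defects, but this is unexplained and needs testing in your crop.

1. Retain lines even if their expression fades.
2. Divide wild type, mutant and transgenics between plain water and 100 mM NaCl, twice weekly from flowering onset.
3. Lower the dose if wild-type pollen deteriorates.
4. Assay proline in three or more inflorescence samples per group, dropping salt if unsalted transgenics stay high.
5. Otherwise, score flowers formed under salt, provided transgenic proline clearly exceeds the salted mutant's and nears unstressed wild type.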